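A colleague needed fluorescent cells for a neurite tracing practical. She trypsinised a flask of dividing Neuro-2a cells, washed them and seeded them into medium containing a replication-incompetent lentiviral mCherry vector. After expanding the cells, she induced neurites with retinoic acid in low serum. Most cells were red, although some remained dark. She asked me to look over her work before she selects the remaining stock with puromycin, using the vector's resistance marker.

Her procedure is sound. Had she added vector to primary neurons that had matured in place, I would suspect their hyaluronan-rich matrix of keeping it out, and suggest including fresh hyaluronidase at 10–30 U/mL for two days or longer. However, her vector met a dividing line straight after trypsinisation, with no established neuronal matrix to cross. The neurites came later. Some dark cells are expected because particles distribute randomly among cells. She should proceed with puromycin selection, keeping an untransduced well to confirm that the drug works.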